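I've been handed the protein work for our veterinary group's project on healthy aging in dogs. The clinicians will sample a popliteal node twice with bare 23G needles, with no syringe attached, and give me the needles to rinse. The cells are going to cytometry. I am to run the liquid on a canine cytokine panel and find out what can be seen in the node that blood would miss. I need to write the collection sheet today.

My instinct is to take the cleanest tube, but I'll be diluting a few microliters about a hundredfold. Recovering too little could hurt more than collecting some blood. In human neck nodes, the second pass seems to give fuller, steadier profiles. Perhaps the first puncture loosens tissue, though that is untested.

I'll flush each needle four times with 1 mL of ice-cold PBS into separate tubes, spin at 400 g for five minutes, and freeze the supernatants individually at −80°C. Only the cells get pooled, since later flushes would weaken the protein signal. My default will be pass two, flush one, and I'll note redness without rejecting it.

I also need blood at the same dilution, so I'll fill an identical needle with that dog's capillary blood, flush with 1 mL, and process it alike. With one detection threshold rule, I'll count proteins found only in the aspirate. These suggest enrichment without proving local secretion.

The human evidence is slim, and I'm changing species and site. I'll first compare both passes' opening flushes on that count, overall abundance, and correlation between dogs.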